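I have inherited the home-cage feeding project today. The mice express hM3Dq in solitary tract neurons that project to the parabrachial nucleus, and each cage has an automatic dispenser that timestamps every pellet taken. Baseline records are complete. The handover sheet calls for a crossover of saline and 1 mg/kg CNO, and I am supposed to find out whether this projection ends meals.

My dispensers cannot tell a full mouse from a cold, sluggish one. That much CNO could push these animals towards torpor, and a crossover would not reveal it. I need calorimetry cages and a thermal camera first. I will compare saline with 0.03, 0.1, 0.3 and 1 mg/kg, following energy expenditure hourly and checking body temperature at 0, 2 and 24 hours. The crossover gets the smallest dose that cuts feeding while sparing both. If none does, I will report reduced eating and metabolic suppression together.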